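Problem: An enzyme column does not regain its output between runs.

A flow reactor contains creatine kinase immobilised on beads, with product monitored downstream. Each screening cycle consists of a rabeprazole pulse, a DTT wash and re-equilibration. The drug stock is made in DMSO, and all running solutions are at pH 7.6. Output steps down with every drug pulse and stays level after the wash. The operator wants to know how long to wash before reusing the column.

Likely cause: No wash time may be sufficient. Nothing in this system acidifies the rabeprazole, so the reducible disulfide familiar from the stomach cannot be assumed. At neutral pH, this drug family can block cysteines in a form that withstands reduction. DTT then stops further loss without repairing anything. A thioether at benzimidazole C2 is the suspected product, but the evidence comes from one other enzyme, so check your own.

Check: Take fresh portions of beads to roughly three quarters, half and one fifth of their starting output. Wash each with 5 mM DTT for 15 minutes, including buffer-washed and drug-free controls. Look for an actual increase, because flushing out the drug flattens the trace by itself. Also compare thiols before and after reduction using Ellman's reagent in SDS, first rinsing away all DTT. Reduce a spare portion under denaturing conditions to test for an inaccessible disulfide.

Remedy: Reuse the column only if both output and thiols return to control levels. Otherwise, pack fresh beads for every exposure and repeat measurements made on previously exposed beads.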